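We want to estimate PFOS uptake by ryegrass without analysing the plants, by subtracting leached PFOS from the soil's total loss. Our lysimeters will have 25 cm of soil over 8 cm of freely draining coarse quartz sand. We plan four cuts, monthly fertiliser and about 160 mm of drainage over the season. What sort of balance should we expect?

Your subtraction leaves out one compartment, on the assumption that it keeps nothing. But materials that merely convey a liquid often remove solutes from it, because they expose so much surface. When fish mucus is collected on cotton, for instance, some proteins read low in the recovered fluid, probably because they stay on the fibres.

Your equivalent of the cotton is the sand. Expect little PFOS in the leachate and a flattering figure for the ryegrass, since everything stored beneath the soil will be booked as uptake. Quartz itself holds little, but once it drains, its air-water interfaces retain PFOS strongly. The working estimate, which could be wrong severalfold, is 65 mm of drainage per centimetre before breakthrough. Your bed would need about 520 mm, over three seasons' worth.

Leave the sand out and try fine stainless mesh over a perforated plate. If the grass needs a drainage bed, use minimal coarse gravel, aiming for a delay below 16 mm. Before sowing, test either base by comparing PFOS with bromide at your real watering rate, without flooding it. At harvest, extract any bed together with its pore water, and count that PFOS as leached before assigning anything to the plants.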